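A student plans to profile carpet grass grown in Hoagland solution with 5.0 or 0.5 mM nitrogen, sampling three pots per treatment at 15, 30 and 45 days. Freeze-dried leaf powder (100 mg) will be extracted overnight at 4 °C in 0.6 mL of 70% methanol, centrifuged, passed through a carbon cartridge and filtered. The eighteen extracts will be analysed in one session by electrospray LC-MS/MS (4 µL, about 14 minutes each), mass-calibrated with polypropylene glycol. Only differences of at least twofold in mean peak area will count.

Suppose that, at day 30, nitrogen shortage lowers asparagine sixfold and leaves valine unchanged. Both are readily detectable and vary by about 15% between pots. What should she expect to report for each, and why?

Let's imagine we got the wrong answer, with asparagine missed or valine flagged, despite good calibration and tight replicates. Working backwards, we reach the electrospray source. Polypropylene glycol checks the mass axis but says nothing about ionisation efficiency. On a typical reversed-phase column, both amino acids elute early, near salts and sugars that can change with nitrogen supply, so suppression could differ consistently between treatments.

How much would we need? To pull sixfold below the cutoff, asparagine would have to respond over three times better in the low-nitrogen extracts. Valine would need a twofold shift. We are comparing equal masses of the same tissue in one session, so much of the suppression should be shared. Some distortion is plausible, especially for asparagine near the solvent front, but differences that large are unlikely. Labelled standards would reveal it if we needed exact ratios.

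One step further back, could the carbon cartridge remove our analytes unnoticed? Carbon mainly holds pigments and other planar or hydrophobic molecules. Small aliphatic amino acids in 70% methanol should largely pass through, and a similar fractional loss cancels in our ratio.

With 15% variation and three pots per group, the ratio has a standard error of roughly 12%, leaving both compounds far from the cutoff.

So we expect her to report asparagine as decreased at day 30, with a low-nitrogen peak area roughly one-sixth of that at 5.0 mM. Valine should give a ratio near one and be reported as not meeting the twofold criterion.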